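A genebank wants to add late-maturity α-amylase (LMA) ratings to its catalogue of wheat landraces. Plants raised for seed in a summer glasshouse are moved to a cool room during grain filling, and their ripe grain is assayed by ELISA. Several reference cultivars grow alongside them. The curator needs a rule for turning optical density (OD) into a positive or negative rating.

Each reading is background plus induced enzyme, so a cutoff represents background only if its controls remain uninduced. Warmth alone suppresses LMA in semi-dwarfs, but warmth followed by chilling can amplify it and reorder lines. Tall standards with 7B (LMA-1) resistance, including Halberd, may then respond, lifting any cutoff built on them until susceptible accessions pass.

It follows that negatives must withstand chilling, as Hartog and Janz usually do. Verify them against unchilled replicates every run, then use their chilled readings:

Cutoff = mean(log OD) + 3 × SD(log OD).

Laboratories' findings differ, so test Halberd both ways too.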